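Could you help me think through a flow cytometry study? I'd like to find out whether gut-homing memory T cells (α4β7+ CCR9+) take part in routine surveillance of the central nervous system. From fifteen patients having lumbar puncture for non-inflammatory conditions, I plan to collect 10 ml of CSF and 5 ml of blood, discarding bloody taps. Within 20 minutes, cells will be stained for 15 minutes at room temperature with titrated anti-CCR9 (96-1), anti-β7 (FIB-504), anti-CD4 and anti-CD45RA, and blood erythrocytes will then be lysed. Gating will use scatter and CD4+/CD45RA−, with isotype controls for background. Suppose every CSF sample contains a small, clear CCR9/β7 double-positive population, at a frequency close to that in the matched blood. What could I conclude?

Let's start with how many cells we have. Non-inflammatory CSF holds roughly one to three leukocytes per microlitre, so 10 ml gives us 10,000 to 30,000, many of them memory CD4 T cells. Even after handling losses, a subset of a few percent should give tens to hundreds of events. That is enough to recognise a clear population, though each patient's percentage will be somewhat imprecise.

A frequency matching blood should make us ask whether we simply sampled blood, since a tap can look clear and still contain some. Blood carries about one leukocyte per 700 red cells, so even 100 red cells per microlitre would add only about 0.15 leukocytes, of which perhaps a tenth to a fifth are memory CD4 cells. Against roughly 0.5 to 1.5 resident in the same volume of CSF, that is a few percent. To reproduce the blood frequency, contamination would have to supply most of our gate, which is implausible across fifteen clean taps.

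Next, what does the stain identify? FIB-504 binds β7, which pairs with αE as well as α4. For that to mislead us, most double-positive cells would have to carry αEβ7 without α4β7. But circulating CCR9+ β7+ memory CD4 cells are predominantly α4β7+, and CSF T cells are generally rich in α4. Adding α4 and CD103 to a few samples would confirm the assignment, but is unlikely to overturn it.

So we can conclude that memory CD4 T cells with a gut-homing phenotype are a regular component of non-inflamed CSF, with no marked enrichment or exclusion relative to blood. That supports their taking part in routine CNS surveillance, and suggests that entry is open to memory cells primed in other tissues. It does not show that they use CCR9 or α4β7 to enter, reach the parenchyma or recognise antigen there.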